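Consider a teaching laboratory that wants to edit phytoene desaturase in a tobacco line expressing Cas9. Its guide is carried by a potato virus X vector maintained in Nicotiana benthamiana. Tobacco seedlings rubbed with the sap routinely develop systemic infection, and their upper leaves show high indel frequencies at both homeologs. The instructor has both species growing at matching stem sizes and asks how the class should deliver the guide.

Rubbing sap onto leaves is the standard way to deliver a viral vector, and its weakness is that some hosts barely become infected. Eggplant mottled dwarf virus in tobacco is such a pairing. There, the remedy is to graft N. benthamiana onto a tobacco rootstock, allow healing, and inoculate the scion, which tends to give more editing than placing tobacco on top.

The deciding question is whether direct inoculation works for the vector and host at hand. In this laboratory it does, since rubbed tobacco becomes systemically infected and its upper leaves are well edited. There is no entry barrier for a graft to bypass, and having two compatible species available is no reason to join them.

The class should therefore rub fresh sap onto tobacco leaves, rinse, and grow the plants under appropriate containment. Students then sample young, systemically infected leaves and calculate indel reads divided by total reads for each homeolog. They should regenerate from the best tissue and genotype every target copy, including in shoots that remain green.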